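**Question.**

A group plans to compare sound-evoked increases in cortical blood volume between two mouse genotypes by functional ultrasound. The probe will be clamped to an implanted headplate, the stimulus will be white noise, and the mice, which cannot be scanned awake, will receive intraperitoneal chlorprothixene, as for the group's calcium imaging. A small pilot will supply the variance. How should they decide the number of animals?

**Model answer.** Probe drift, the usual concern, is dealt with by the clamp.

The calculation, however, assumes that controls respond fully under a drug adopted for measuring something else. When sedation suppresses the response under study, both groups are pushed towards zero, and the gap between them closes. Replication cannot restore it. Blood volume rises largely through vessel widening, so this pilot could suggest an enormous sample, or lead to a false finding that genotype is irrelevant.

Chlorprothixene can almost eliminate evoked arteriolar dilation in mice, even with near-normal wide-field calcium signals. Findings vary across laboratories, and the effect on an ultrasound readout needs testing. The group should therefore run the pilot under about 1% isoflurane, without chlorprothixene, identically in both genotypes. That dose slows dilation but maintains or increases it; above about 1.5%, responses reportedly shrink. They should wait for a steady baseline, choose a window that includes the delayed peak, and verify that controls respond well beyond silent-trial fluctuations. Only then should they use the between-animal variance and the smallest difference of interest to calculate numbers.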